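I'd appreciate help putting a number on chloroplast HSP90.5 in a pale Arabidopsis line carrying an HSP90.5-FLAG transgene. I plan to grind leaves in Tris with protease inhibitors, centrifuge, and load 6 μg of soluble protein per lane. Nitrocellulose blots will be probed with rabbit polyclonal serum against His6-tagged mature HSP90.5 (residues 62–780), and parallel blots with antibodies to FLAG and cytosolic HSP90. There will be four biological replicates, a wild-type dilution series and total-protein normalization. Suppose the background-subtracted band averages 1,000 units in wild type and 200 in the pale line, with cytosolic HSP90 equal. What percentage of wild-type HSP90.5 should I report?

Quantitative blotting of a soluble extract assumes that the target is released equally from both samples, that the loading reference is comparable, and that the band belongs to the intended protein. HSP90.5 is mainly a soluble stromal chaperone, and grinding in plain Tris breaks both green and pale plastids. Some associates with membranes, but explaining this result by extraction would require about four fifths of the normally soluble pool to move into the pellet, which is unlikely.

Total-protein normalization works best on tissues of similar composition, and pale leaves may contain less Rubisco. A fixed 6 μg would then hold more of everything else. However, a large shift would raise cytosolic HSP90 per lane, and that signal is equal, so this effect is probably small.

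The serum could also recognize cytosolic or endoplasmic reticulum HSP90s, which are of similar size. These share only roughly half their sequence or less with HSP90.5, so a serum raised against the mature chloroplast protein should strongly favour it. The data also limit the problem, because a constant cross-reacting signal cannot exceed the 200 units in the pale line. A contribution of 50 units would give 150/950, or 16%, and even 100 units would give 11%. Nothing here suggests that much cross-reaction, and it would only mean that the depletion was somewhat deeper. Equal cytosolic HSP90 also shows that a fall in that protein is not producing the difference.

The value to report is 200/1,000, or about 20% of wild-type HSP90.5 per unit of soluble leaf protein, read against the dilution series and given with its replicate error. This 80% reduction covers native and FLAG-tagged protein together, since the serum detects both. A decrease in a transgenic line is plausible, because cosuppression can silence both copies, and it fits the pale leaves.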